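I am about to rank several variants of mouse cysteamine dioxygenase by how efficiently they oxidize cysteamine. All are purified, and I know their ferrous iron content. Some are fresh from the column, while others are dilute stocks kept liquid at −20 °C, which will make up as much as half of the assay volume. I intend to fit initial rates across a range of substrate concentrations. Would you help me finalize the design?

Those liquid freezer stocks probably contain glycerol, which could make an ordinary variant look superior. Glycerol activates this enzyme, seemingly by promoting productive bidentate cysteamine binding at the iron. Traces matter little, but 25% roughly doubles kcat/KM and 55% multiplies it by about seven.

Calculate each carryover as stock percentage × stock volume ÷ assay volume. Then bring all reactions to one final concentration, choosing 55% for high activity, and aerate gently. Leave out BSA, sucrose and PEG-200, which inhibit. Supporting evidence is limited, so also run wild type without glycerol to verify the effect.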